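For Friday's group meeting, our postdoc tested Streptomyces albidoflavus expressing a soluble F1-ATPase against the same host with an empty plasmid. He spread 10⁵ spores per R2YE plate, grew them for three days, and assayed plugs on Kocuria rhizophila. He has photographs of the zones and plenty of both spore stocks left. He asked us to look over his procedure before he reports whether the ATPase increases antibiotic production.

The figure that stands out is 10⁵ spores per plate. At that density the empty-plasmid strain can begin producing antibiotics, probably because it depletes the medium and becomes short of energy itself. His photographs could therefore understate the ATPase's effect or miss it entirely. We recommend this rerun.

1. Above all, lower the inoculum. Adjust each stock to 10⁴ viable spores per mL and spread 100 µL to deliver 10³, accepting slower coverage.
2. Use exactly 20 mL of R2YE in each 9 cm dish so that the food supply is constant. Add no phosphate, which leaves about 1 mM. Raising it to 5 mM can shut down both strains.
3. Set up 10⁴ and 10⁵ spores as well. The density effect has a narrow evidence base and a mixed record across laboratories, so he needs to verify it in this host.
4. Grow at 28 °C and cut plugs from areas of matching coverage at 48, 72 and 96 hours.
5. Determine dry biomass on parallel cellophane-covered plates. An ATP drain can increase growth, and more mycelium alone could widen a zone.
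6. Select the density and day that combine reproducible growth of both strains with small control zones, then confirm with fresh cultures. If the control is strongly active throughout, reduce the spores further or sample earlier.
7. Assay serial dilutions of an extract and fit d = a + b·log₁₀(C), with d the diameter and C the concentration. Provided the active compounds are similar, a diameter difference Δd means a ratio near 10^(Δd/b).
8. If no gain appears, extract both mycelium and agar and compare the strains on a single LC-MS instrument. Large differences in particular compounds can go unseen in a plug assay.

The light inoculum serves to distinguish the strains. He may still prefer heavy plates when collecting material.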